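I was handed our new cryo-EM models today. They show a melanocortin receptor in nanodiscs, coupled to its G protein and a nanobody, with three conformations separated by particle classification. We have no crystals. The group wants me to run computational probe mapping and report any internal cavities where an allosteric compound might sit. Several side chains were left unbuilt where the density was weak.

The microscope doesn't change what happens to the probes. This is still a GPCR, with orthosteric and lipid sites drawing on a finite stock of clusters. If I insisted on FTMap's usual 16, as I would for a soluble protein, I could dismiss a perfectly good modulator site. I need each pocket's standing within its own model.

I'll keep only the seven-helix domain, build the missing side chains, and put all three conformations through FTMap and FTSite. A top-three place from either program in any conformation earns a spot on my list. Before dropping a cavity, I'll pool its hot spots lying within about 5 Å of each other and see whether the total climbs that high, although that step is thinly supported. Putting the modeled agonist and lipids back will show which leaders are already accounted for.

The approach rests mostly on modulator-bound crystals, so I should try it on a cryo-EM receptor with a known interior site. My report will call these pockets candidates and leave the membrane-facing surface undecided.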